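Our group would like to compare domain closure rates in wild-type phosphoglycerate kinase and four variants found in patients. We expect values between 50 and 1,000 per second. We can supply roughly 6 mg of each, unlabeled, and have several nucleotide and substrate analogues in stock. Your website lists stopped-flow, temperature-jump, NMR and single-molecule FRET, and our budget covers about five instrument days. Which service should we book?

Book stopped-flow. It works with unlabeled protein and covers most of your range. With a dead time near 1 ms, rates up to about 500 per second are comfortable, but at 1,000 you lose roughly two thirds of the amplitude. Running all five proteins at about 10 °C should bring the fastest within reach.

Before coming, check in a fluorimeter that each protein's tryptophan signal changes on forming a nonreacting ternary complex, such as 3-phosphoglycerate with MgADP or MgAMP-PNP. Remove any ammonium sulfate, because sulfate competes with the substrates. At 2 µM after mixing, 6 mg provides a couple of hundred shots.

Spend the first day on wild type, exciting at 295 nm and choosing the ligand pair, then three days on concentration series. Look for a rate that levels off with ligand concentration, and compare binary and ternary complexes, since fluorescence alone cannot prove that a step is closure. If a variant levels off well below wild type, repeat both with a chemically different analogue, because a mutation can slow another step after binding that extra ligand cannot speed up. A slowdown with only one analogue argues against a general closure defect, although in this enzyme closure itself may depend on which ligands are bound.

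Hold the fifth day for temperature-jump if any variant is still too fast, bearing in mind that it needs both open and closed states populated. NMR relaxation dispersion would add structural detail but requires isotope labeling and usually more protein. Single-molecule FRET reports domain distance directly, but needs dye-labeled constructs, making it a follow-up project if tryptophan gives no usable signal.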